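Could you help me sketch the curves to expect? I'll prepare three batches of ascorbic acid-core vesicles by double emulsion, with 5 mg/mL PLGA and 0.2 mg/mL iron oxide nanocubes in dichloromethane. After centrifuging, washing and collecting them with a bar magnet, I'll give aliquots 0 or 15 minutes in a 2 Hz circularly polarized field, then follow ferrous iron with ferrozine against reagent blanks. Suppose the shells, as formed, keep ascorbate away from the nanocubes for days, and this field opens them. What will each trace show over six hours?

Ferrozine reports accessible ferrous iron, so colour requires ascorbate to reach the nanocubes and reduce and dissolve their surfaces. The traces will therefore lag behind shell opening.

Could the bar magnet open the shells first? A gradient of roughly 10–100 T/m pulls on a cube tens of nanometres wide with about a femtonewton or less, far too little to tear PLGA. Collection also gives only a brief alignment, whereas your treatment applies 1,800 rotations. Substantial premature rupture is unlikely, and would show as a rising untreated trace.

Colour could also appear without opening, since exposed magnetite can shed some ferrous iron, and particles add turbidity that reagent blanks miss. Both should give a modest, similar background in washed, matched aliquots. Remove the particles before reading at 562 nm. If the field did nothing, the traces would overlap at this level.

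Sketch the untreated trace as low and nearly flat for six hours, perhaps with a small initial offset. Draw the 15-minute trace starting near or somewhat above it, climbing clearly over the first hours, then bending as accessible iron or ascorbate is used up. Its height, and whether it plateaus by six hours, will depend on loading and pH.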